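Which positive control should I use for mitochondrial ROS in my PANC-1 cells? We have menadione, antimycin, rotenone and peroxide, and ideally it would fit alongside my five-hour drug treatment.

Use menadione, added for the last hour of your five-hour treatment so that everything is harvested together. It generates superoxide by redox cycling, which makes it more dependable than respiratory inhibitors in a fairly glycolytic line like PANC-1. A full five hours at the usual doses risks killing the cells.

1. Run a pilot with 25, 50 and 100 µM for one hour, using fresh DMSO stock protected from light. Take the lowest dose that gives a clear shift with good viability. If you skip the pilot, start at 50 µM.
2. On the day, add menadione to its own wells at hour four, and match DMSO across conditions.
3. Wash, then stain with 1 to 2.5 µM MitoSOX in warm HBSS for 20 minutes at 37°C in the dark.
4. For flow, detach gently and read promptly, with an unstained sample and DAPI to exclude dead cells, which can stain very brightly. Include drug-treated cells without probe once, in case your compound fluoresces.

Antimycin is the better choice if you need a control that acts specifically at the respiratory chain, since menadione also makes ROS elsewhere in the cell. Use 10 µM for about 30 minutes, during or just after dye loading. The shift may be modest in high glucose, and a day or two in galactose medium can help.

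Rotenone at around 1 µM is mainly useful as a comparator if you suspect your drug hits complex I. Leave it out of that short antimycin control, because it cuts off the electron supply that antimycin's signal depends on. Save the peroxide for general oxidation or peroxide sensors, as MitoSOX responds poorly to it directly.

If everything has to go in at time zero, pilot menadione at 10 to 25 µM for the full five hours and check that the cells stay attached. Or try 0.5 µM rotenone plus antimycin (titrate from 10 to 100 µM) in glucose-free medium with dialyzed serum, since glucose can mask their effect over several hours. Results vary between labs, so first compare vehicle and inhibitors with and without glucose, and check viability.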